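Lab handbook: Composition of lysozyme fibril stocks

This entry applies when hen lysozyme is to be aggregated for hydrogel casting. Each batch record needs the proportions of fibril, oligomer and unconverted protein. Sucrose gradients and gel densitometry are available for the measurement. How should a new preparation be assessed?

1. Spin an aliquot in buffer (100,000g, 30 minutes) and quantify the pellet. Gradients alone can overcount fibrils: γ-synuclein I38/E110 oligomers formed at pH 7.5 in low salt escape this spin, yet accompany fibrils into 50% sucrose.
2. Immediately run one reaction's supernatant beside unspun material on 10–50% gradients (113,000g, 4 hours). Could lysozyme show that overlap too? Our guess is that it could, hence this comparison.
3. If the supernatant leaves the 50% layer empty, gradients alone will do. Otherwise, pellet every batch first and resolve monomer from oligomers in its supernatant.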